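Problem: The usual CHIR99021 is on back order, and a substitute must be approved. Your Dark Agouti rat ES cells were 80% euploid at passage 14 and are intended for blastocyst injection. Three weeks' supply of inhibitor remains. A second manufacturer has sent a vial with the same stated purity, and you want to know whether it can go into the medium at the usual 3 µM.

Most people would first feed a spare well with the substitute and compare growth and cell death. That test can pass a harmful product. CHIR99021 from another manufacturer can raise aneuploidy twofold or more in about a week of culture while the well looks normal. Related impurities may be responsible, although this is unproven. Test the chromosomes directly.

1. Freeze the working stock before it meets the substitute, and set aside enough original inhibitor for a control.
2. Write down your minimum euploidy for injection and the largest drop you would tolerate.
3. Split one vial of the karyotyped cells between two media that differ only in inhibitor source. Include a second thaw or line if you can.
4. Carry both cultures through at least three passages of about 48 hours each.
5. Score about 55 G-banded metaphases per culture on coded slides. This gives roughly 80% power for a 25-point drop, whereas twenty reveal only gross damage. Note every chromosome lost or gained, since the one most affected can vary by line.
6. Calculate d = p_old − p_new, where p is the euploid fraction. With n metaphases per culture, the approximate 95% interval is d ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].
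7. Approve the substitute only if it meets your minimum and the interval's upper end is below your tolerated drop. Score more spreads if the answer is unclear. If it fails, wait for the original product and restart from unexposed cells.
8. Log the supplier and lot beside each karyotype, and karyotype again before injecting.

Liquid chromatography–mass spectrometry may show extra compounds in a failed product, but it needs standards to quantify them and cannot replace these counts. The evidence behind this entry is narrow and does not show that a purer grade or a lower dose would protect your cells.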